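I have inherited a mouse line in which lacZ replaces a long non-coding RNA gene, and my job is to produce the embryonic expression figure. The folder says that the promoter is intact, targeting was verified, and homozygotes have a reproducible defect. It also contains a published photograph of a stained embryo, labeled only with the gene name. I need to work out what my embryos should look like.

First I need our breakpoints and the identity of the allele in that photograph. The defect tells me nothing about whether lacZ works. Removing almost everything from exon 1 can leave a good knockout with a silent reporter, as at Hotair, where starting in exon 2 preserves reporting. One locus cannot give me odds, so I will follow our exact design's record. If it has failed before, I expect blanks. If it is untested, I will check a small, controlled staining against wild-type RNA before promising a figure.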